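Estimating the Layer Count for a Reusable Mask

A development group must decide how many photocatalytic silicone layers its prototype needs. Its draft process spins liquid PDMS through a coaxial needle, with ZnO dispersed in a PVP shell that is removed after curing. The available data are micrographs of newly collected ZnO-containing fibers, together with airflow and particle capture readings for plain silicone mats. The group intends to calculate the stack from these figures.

A stack calculation assumes that each layer is porous, and the draft process puts that assumption in doubt. Silicone cured in contact with a ZnO-filled shell can fuse into a nearly airtight film when the shell dissolves, although only about 1 wt% ZnO stays behind. Early micrographs show merely the shape imposed by the shell, and readings from plain mats cannot stand in for the product.

The layers should be made by establishing the network first.

1. Spin with particle-free PVP onto a mesh held at 100 °C. Include several controls, because nominally identical mats differ widely.
2. Cure for 24 hours at the same temperature.
3. Extract the PVP with three ethanol rinses.
4. Place each mat, on its support, in isopropanol containing 0.1–0.35 mg/mL ZnO. Provide roughly 4–14% of the membrane mass, using volume = ZnO mass/concentration. A 50 mg membrane supplied at 10% needs 5 mg, or 20 mL at 0.25 mg/mL. Expect aggregates when the supply exceeds about a fifth of the membrane mass.
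5. Expose to 365 nm light at 5 mW/cm² for two hours, rinse and dry.

Inspect the finished layers for fusion and measure their airflow at 100 Pa. Commercial masks pass roughly 80–180 L/(m²·s). This check precedes activity testing, since a sealed film can also destroy dye and bacteria.

Next, select the smallest loading with sufficient activity relative to an irradiated plain mat. Around 3 wt% retained may offer no benefit, whereas around 7 wt% is more effective but can make airflow less consistent. These guides rest on one material system and need local confirmation.

Finally, measure particle capture. Alcohol removes electrostatic charge, so one layer may stop only about two thirds of submicron particles. For n similar layers, each with airflow q and fractional capture E, estimate airflow as q/n and capture as 1 − (1 − E)ⁿ. Verify both on the assembled stack.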